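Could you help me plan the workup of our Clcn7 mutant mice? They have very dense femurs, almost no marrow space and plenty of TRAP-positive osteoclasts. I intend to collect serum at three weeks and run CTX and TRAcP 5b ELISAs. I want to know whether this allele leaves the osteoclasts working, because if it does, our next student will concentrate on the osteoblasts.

Collect the serum, but let a culture resorption assay decide the student's project. Mice with global Snx10 deficiency can have around two and a half times the normal CTX while their osteoclasts scarcely resorb mineral in a dish. Practical experience extends that mismatch to Clc-7 mutants, so a reassuring ELISA could hide a severe defect in your line.

1. Choose about six mutants and six wild-type littermates, and measure CTX in each so that you can pair serum and culture results.

2. Harvest precursors from the spleens. Your mutants have too little marrow, and the controls must come from the same tissue to be comparable.

3. Seed equal numbers on bone slices and differentiate them side by side with M-CSF and RANKL. Mineral coatings can expose a defect, but they can miss faulty collagen digestion, which bone also tests.

4. Count the multinucleated TRAP-positive cells, remove them and measure the pits. Divide total pit volume by osteoclast number for each mouse. This is the key comparison, because it separates making few cells from making ineffective ones.

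5. Inspect the wild-type slices before interpreting anything. If they are barely pitted, run the cultures again.

6. Leave CTX divided by TRAcP 5b out of the verdict. Bench experience shows that Snx10 silencing cuts both resorption and TRAP release, so a resorption defect might distort the denominator as well.

7. Set the pits beside the serum values. Poor excavation with normal or high CTX reveals a mismatch, though it does not tell you why it occurs.

If the mutant cells resorb normally, use CTX only together with histology, since they could still fail inside the mouse. If they form but resorb poorly, stop judging them by serum and put your student on the osteoclast defect.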